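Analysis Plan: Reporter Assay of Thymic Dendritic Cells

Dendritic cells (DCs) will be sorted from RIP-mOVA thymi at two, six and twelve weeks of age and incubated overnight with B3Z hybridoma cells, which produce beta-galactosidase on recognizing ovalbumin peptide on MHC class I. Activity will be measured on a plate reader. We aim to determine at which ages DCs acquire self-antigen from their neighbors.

We will test sorted DCs and mature medullary epithelial cells by Ova RT-qPCR before interpreting reporter activity, including no-reverse-transcriptase, nontransgenic and epithelial carryover controls. This line yields Ova signal in multiple medullary antigen-presenting subsets. Whether that reflects antisense RNA or OVA production is unresolved, and B3Z cells cannot tell who made an antigen. At each age, presentation by transcript-negative DCs will count as acquisition. For positive DCs, we will withhold that conclusion until sense expression is excluded, or repeat the experiment in a line that passes this screen.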